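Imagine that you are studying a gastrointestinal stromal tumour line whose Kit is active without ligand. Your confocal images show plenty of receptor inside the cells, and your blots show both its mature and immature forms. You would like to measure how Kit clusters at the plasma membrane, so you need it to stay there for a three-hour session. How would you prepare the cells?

A clathrin inhibitor alone may cost you the receptor. In neoplastic mast cells, active Kit appears to escape through a filipin-sensitive route and is degraded within roughly three hours. So close both entrances at once, with 50 µM Pitstop 2 plus 1 µg/mL filipin throughout. Then demand two things: membrane staining, and a mature 160 kDa band that matches vehicle after correction for loading. Laboratories disagree about how well this works, and your cells are a different type. Test vehicle, each drug and the pair before measuring any clusters.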